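Less than 200 µm separates the islands on some printed gene-delivery arrays, each meant to give its cells a single construct. Rinsing at seeding can contaminate one island from another, possibly because the current ferries vector or poorly attached cells across.

A feeding aphid is also easily displaced. Liquid nitrogen poured on it to freeze its mouthparts within a leaf tends to tear it away, losing the feeding site. Both procedures use a liquid for one purpose while overlooking the push that it delivers.

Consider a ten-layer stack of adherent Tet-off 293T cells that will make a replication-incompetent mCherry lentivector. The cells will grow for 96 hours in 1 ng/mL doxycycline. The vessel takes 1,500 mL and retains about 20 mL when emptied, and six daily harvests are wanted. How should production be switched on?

Withdrawing a drug means moving fluid past a loosely held population, and every pass is a chance to dislodge it. Here the producers occupy the aphid's position, and a rinse would be the stream. Washing tends to leave the combined harvest smaller and less repeatable, probably through damage to the layer, so thoroughness could cost vector.

Induce by draining and refilling only, which is sufficient at this dose. The first fill leaves 1 × 20/1,520, or about 0.013 ng/mL, ignoring drug inside cells. Add the warm, doxycycline-free medium slowly as soon as the stack is drained, and equalize the layers. Exchange it at 24 hours, discarding the supernatant, and take the first harvest at 48.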